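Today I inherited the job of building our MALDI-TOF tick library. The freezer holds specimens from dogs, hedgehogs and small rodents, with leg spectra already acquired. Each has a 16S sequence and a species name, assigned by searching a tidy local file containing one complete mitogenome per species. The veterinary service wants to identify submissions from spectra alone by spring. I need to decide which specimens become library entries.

Every future identification will inherit the names I enter, and each name currently rests on one record. Excellent spectra cannot repair that. Neither can a strict sequence cutoff: JN248424.2 is a whole mitogenome labelled *Ixodes ricinus*, yet *I. acuminatus* matches its 16S perfectly. If that is our only *I. ricinus*, I could file *I. acuminatus* spectra under the main Lyme vector's name while real *I. ricinus* goes unassigned. So the reference file comes first.

1. I will list the species plausible on these hosts locally, with synonyms, and mark which lack 16S or COI references. An absent species gives no competing hit to alert me.
2. I will gather several independent sequences for each, favouring morphologically identified vouchers, and sequence our own keyed adults to fill gaps.
3. For each marker, I will cut references to the exact amplicon, align them with our reads, and build a bootstrapped maximum-likelihood tree. The decisive question is whether each mitogenome's fragment falls among independently identified members of its species.
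4. I will quarantine records that group with another species or far outside their own. The tree won't tell me whether the cause is misidentification, faulty assembly or a real lineage.
5. Using verified records, I will calculate distance as differing sites divided by compared sites, and place cutoffs in the gap between within-species and between-species distances.
6. I will compare each specimen with all records bearing its best hit's name, distrusting any lone perfect match.
7. I will confirm with morphology and COI, adding nuclear markers where hybrids or shared mitochondria are possible. Conflicts mean checking both the reference and contamination.

Only specimens with agreeing evidence go in. The others remain provisional vouchers. I have no good estimate of how often references are wrong, so before release I will test the database and library on known specimens left out of both.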